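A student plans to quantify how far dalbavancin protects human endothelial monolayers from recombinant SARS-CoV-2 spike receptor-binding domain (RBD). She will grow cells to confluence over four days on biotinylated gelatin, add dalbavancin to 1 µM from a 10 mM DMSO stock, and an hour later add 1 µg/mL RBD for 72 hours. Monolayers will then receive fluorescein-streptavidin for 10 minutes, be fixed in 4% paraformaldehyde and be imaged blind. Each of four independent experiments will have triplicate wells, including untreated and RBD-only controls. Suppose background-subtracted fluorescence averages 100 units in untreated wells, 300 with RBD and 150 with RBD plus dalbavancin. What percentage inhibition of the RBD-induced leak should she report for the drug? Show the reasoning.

Your student's assay relies on a confluent endothelial sheet covering the biotinylated gelatin, so that streptavidin binds mainly where gaps open. Her cells are the kind of material it was designed for. The week in culture could allow some gelatin to be degraded or masked by new matrix, but all wells are the same age, and a shared proportional loss cancels in the calculation. The threefold RBD response also shows that accessible biotin remains. To mimic protection, dalbavancin would have to halve the signal from equally leaky monolayers, and there is no good reason to expect that at 1 µM.

You might also wonder about the DMSO, since only the drug wells receive it. Going from 10 mM to 1 µM is a 10,000-fold dilution, leaving 0.01%. That is a tenth of the 0.1% routinely tolerated by endothelial cultures, and it is very unlikely to remove three quarters of an induced leak. Matching the vehicle in the controls is easy, but its absence doesn't change this reading.

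The calculation should use the leak above the untreated baseline. RBD adds 300 − 100 = 200 units, while with dalbavancin the increase is 150 − 100 = 50 units. The drug therefore prevents 150 of the 200 induced units. Comparing 150 directly with 300 would give 50%, but that wrongly counts baseline permeability as RBD damage. She should report 75% inhibition of the RBD-induced leak at 1 µM dalbavancin after 72 hours, calculating it within each of the four experiments to obtain the spread.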